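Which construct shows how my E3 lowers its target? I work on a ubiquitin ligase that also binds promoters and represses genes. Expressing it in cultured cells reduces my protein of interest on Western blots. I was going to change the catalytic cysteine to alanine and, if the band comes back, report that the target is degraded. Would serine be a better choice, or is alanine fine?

Best answer: Neither substitution can be trusted to settle this. Losing that cysteine can also cripple repression, directly or through altered turnover of other transcription factors. Your band could return even if the ligase never touches the target protein.

Try fusing a nuclear export signal (NES) to the unmutated enzyme. Verify nuclear depletion by microscopy and fractionation, and adjust wild-type (WT) expression to match, since the fusion may be scarce. Include empty vector (EV), then compute R = (EV − NES)/(EV − WT) from normalized bands.

A value around zero points toward repression. Around one or higher, cytoplasmic activity is enough, probably through degradation. Anything between could mean both, or leaky export. Run RT-qPCR alongside: if only WT lowers the transcript but both constructs lower the protein, you probably have dual control.

This trick rests on limited work with parkin, so check that your fusion still lowers a known substrate, and back up the answer with promoter and half-life assays. It cannot separate the activities if degradation is nuclear.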